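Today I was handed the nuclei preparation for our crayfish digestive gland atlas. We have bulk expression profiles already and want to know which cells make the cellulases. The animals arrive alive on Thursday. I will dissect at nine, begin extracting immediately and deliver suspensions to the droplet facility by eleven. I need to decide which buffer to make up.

I should use ordinary salt-Tris with 0.03% Tween-20. I would drop the detergent for frozen shrimp hepatopancreas, because the thaw releases its nuclei and leaves them open to damage. Thursday's glands will never be frozen, so nothing will have broken the cells for me.

I will mince on ice for five to ten minutes, strain, wash with RNase inhibitor present and spin cold at 500 g for five minutes. A stained drop from the first gland will tell me whether the nuclei are free and smooth before I continue.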